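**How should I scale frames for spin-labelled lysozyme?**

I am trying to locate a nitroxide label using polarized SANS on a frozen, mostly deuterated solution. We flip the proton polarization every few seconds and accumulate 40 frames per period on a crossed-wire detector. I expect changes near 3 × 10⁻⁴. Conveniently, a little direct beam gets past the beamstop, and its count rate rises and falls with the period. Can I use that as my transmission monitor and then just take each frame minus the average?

**Best answer**

Please don't divide by that spot. Work out what transmission ought to do first: for 3 mm of 94% deuterated material, ΔT/T is about a tenth of the bulk polarization change measured by NMR. Adjust that for your sample. A spot can swing tens of times more because the wire detector itself responds differently from frame to frame.

That modulation also bleeds along the illuminated wires into your low-Q bins. Since it repeats every period, neither longer counting nor removing the average gets rid of it. You need to measure it and subtract it.

1. Use the detector image to block as much of the leak as you can.
2. In that final arrangement, run lysozyme and matched solvent with the same microwave sequence, trigger and framing. Give them comparable statistics. Dilute protein can serve as the blank, but costs you some signal.
3. Scale the runs consistently, then remove each one's own average: Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for frame k.
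4. Condense each into C = (1/20)ΣZ cos(2πk/40) and S = (1/20)ΣZ sin(2πk/40). Go to higher harmonics only if something systematic is left over.
5. View atan2(S,C) pixel by pixel wherever counts are high. A staircase across rows betrays the detector. So does a mismatch between radial averages from rows containing the leak and rows avoiding it.
6. Use C(protein) − C(solvent) and S(protein) − S(solvent) to locate your label. You need both because the false signal can have its own phase.

This relies on the detector being stable between runs, so get a second estimate. Fit the protein's Z with your label model, incoherent scattering tied to the NMR polarization, and a smooth function of Q and time. A constant offset won't do. Quote the discrepancy as a systematic error.

The behaviour is documented on only one detector, so yours may differ. If your solvent's modulation is clearly insignificant, you can drop the subtraction.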